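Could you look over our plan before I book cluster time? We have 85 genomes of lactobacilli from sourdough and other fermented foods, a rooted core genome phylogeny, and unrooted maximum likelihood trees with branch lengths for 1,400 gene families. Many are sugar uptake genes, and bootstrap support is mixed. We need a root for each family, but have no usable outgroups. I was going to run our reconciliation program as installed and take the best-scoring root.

I would change the costs, and I would let reconciliation root only some of these families. Lactobacilli exchange genes often. As transfers accumulate, parsimony roots drift toward the tips and eventually become little better than guesses. Topological errors add to the damage, whereas rooting by branch lengths is fairly insensitive to both problems.

1. Start by rooting all 1,400 trees with minimal ancestor deviation (MAD). For leaves i and j, with common ancestor a under a candidate root, calculate 2d(a,i)/d(i,j) − 1, where d is path length. MAD selects the position with the smallest root mean square over all pairs.

2. Reconcile those rooted trees with your core phylogeny, and divide each family's transfer count by its number of leaves. The counts depend on costs and tree error, so the next cutoffs are approximate.

3. Keep the MAD root above about 0.05 transfers per leaf. You can stretch this to 0.1 for nearly error-free trees, which few of yours will be.

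4. Root the remaining families by reconciliation with loss 1, duplication 2 and transfer 5, replacing the common 1/2/3. Resist making transfers cheaper because they are common. The higher penalty gives better roots even then, although it cannot rescue transfer-rich families. Values above 5 are untested.

5. For widely distributed families, divide the leaf count on the smaller side of the root by that on the larger side. These ratios should broadly resemble your species tree's ratio, provided transfers seldom cross its deepest split. An excess near zero suggests tipward roots, though balance is only indirect evidence.

Do not discard a MAD root because it scores a few percent above the cheapest reconciliation. Do inspect families with very uneven evolutionary rates, where MAD weakens. Finally, these costs are recommended for placing roots, and may not improve event counts or inferred family origins.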